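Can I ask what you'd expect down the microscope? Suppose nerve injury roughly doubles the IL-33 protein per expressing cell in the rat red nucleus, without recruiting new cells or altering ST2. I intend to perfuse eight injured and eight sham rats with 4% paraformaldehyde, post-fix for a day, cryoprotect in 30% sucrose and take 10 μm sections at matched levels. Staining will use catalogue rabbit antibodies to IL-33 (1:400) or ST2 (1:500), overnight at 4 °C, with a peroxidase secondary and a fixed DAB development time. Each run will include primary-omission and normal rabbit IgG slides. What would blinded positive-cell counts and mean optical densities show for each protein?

Counts reflect how many cells are visibly above background, while optical density reflects how much DAB they accumulate. Doubling IL-33 within the same cells should therefore mainly darken them. Enzyme amplification and DAB's optical behaviour are not proportional to antigen, so fixed development makes the groups comparable without preserving a twofold ratio.

Some faint cells could cross your detection threshold after injury and look newly recruited. That would raise counts substantially only if many expressing cells were barely detectable in shams. With clear baseline staining, the effect should be small.

The antibodies might also bind other brain proteins, which neither primary omission nor normal IgG would reveal. However, an unchanged off-target signal would add to both groups and dilute the difference. It would have to dominate the staining to hide a doubling, or itself respond to injury to create a false ST2 change, and nothing here suggests either. Predominantly nuclear IL-33 staining in glia would be reassuring, although firm localisation claims would merit an independent antibody.

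I would expect higher IL-33 mean optical density in injured rats, probably by less than twofold, with similar or slightly higher positive-cell counts. The difference should be clearest when measured within cells after background subtraction, in the affected nucleus, normally the one opposite the injury. ST2 should show no systematic difference in either counts or optical density, and both control slides should be essentially blank.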